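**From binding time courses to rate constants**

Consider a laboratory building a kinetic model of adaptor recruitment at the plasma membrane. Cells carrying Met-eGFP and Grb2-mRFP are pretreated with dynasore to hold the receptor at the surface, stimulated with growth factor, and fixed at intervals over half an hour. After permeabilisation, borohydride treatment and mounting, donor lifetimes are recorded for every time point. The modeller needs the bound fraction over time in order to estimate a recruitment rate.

The customary route is to fit two exponentials and read the fast component as bound donor. However, the fit cannot tell which molecule emitted a photon. Dynasore is broadly fluorescent and can remain after all these preparation steps, dispersed through the mountant. It can reduce an apparent eGFP lifetime of 2 ns by roughly two thirds, so the fitted "binding" may be drug. A treated donor-only reference is no cure, because dimmer or more quenched cells contain proportionally more drug light.

Before modelling, carry cell-free wells, untransfected cells and donor-only cells through the protocol with drug or vehicle. Examine both channels without background subtraction. Calculate f as drug-dependent counts in untransfected cells divided by total counts in expressing cells, then predict the distortion from τobserved ≈ (1 − f)τcell + fτdrug. Proceed only if it is much smaller than the expected binding signal. Where possible, confirm that acceptor anisotropy under polarised donor excitation drops along with lifetime.

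This interference is sparsely documented and may depend on protocol, so let the blanks decide. If they fail, repeat the time course with dynamin knockdown.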